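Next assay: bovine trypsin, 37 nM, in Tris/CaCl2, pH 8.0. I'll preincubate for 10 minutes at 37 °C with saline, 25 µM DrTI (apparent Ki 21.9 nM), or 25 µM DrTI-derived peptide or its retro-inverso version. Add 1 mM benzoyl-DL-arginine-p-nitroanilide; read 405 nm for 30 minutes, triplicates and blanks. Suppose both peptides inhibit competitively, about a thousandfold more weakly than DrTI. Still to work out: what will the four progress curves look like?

Expect four roughly straight traces: saline steepest, the two peptides close together at about half that slope, and DrTI flat along the blank.

DrTI at 25 µM is over a thousand times its apparent Ki and far exceeds the enzyme, leaving roughly 0.1% activity. A thousandfold weaker inhibitor has an apparent Ki near 22 µM, so each peptide leaves about 1/(1 + 25/22), or 47%. If that Ki excludes substrate competition, the figure rises to roughly 60%, since the substrate is near its Km.

Preincubation allows binding to settle, so no lag is expected. Only the L-substrate (0.5 mM) is cleaved, but 37 nM trypsin should use roughly a tenth of it, giving little curvature.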